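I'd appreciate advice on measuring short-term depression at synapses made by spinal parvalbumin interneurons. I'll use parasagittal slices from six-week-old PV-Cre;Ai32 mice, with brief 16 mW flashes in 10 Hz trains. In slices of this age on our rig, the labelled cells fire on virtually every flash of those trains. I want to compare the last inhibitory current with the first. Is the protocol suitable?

Yes, keep your trains. Trouble arises when labelled neurons are assumed to fire and don't. Nos1-CreER;Ai32 cells, for instance, stay below threshold under modest light a week after tamoxifen. Even constitutively expressing Nts-Cre and Bhlhe22-Cre interneurons often miss pulses at 2 Hz in unsliced cord at 1.3 mW/mm². Dropped spikes of that kind could be mistaken for synaptic depression.

What settles your case is that your cells follow 10 Hz in the same preparation, at the same age and with the same light that you will use. There is also no tamoxifen induction to wait on.

Hold each target at a potential that gives a clear inhibitory current, and monitor series resistance as usual. Deliver the trains with enough rest between them for the first response to recover. Average several sweeps, measure each current from the baseline just before it, and divide the last amplitude by the first. Leave any test of direct connectivity with tetrodotoxin plus 4-aminopyridine until the end, since those drugs alter release. Go ahead and collect the data at 10 Hz.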